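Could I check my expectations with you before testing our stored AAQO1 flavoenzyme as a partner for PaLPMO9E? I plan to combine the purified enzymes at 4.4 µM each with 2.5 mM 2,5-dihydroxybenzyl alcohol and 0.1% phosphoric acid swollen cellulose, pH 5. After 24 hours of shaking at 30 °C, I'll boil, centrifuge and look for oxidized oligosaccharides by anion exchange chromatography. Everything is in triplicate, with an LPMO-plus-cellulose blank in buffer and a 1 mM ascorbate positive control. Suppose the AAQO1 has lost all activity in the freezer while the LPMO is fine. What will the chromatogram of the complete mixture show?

Your assay reports on the flavoenzyme only if its substrate cannot supply electrons to the LPMO unaided. That holds for a conventional aryl alcohol substrate such as anisyl alcohol. Neither it nor its aldehyde has a free phenolic group, so direct copper reduction by those compounds would be negligible.

However, 2,5-dihydroxybenzyl alcohol has two hydroxyl groups para to each other, making it a substituted hydroquinone. Hydroquinones reduce LPMO copper directly, and their oxidation in air supplies hydrogen peroxide that supports cleavage. You have roughly a 570-fold excess over the LPMO. Both reactions are slower at pH 5 than at neutrality, but detection needs only micromolar products, or a few turnovers per enzyme over 24 hours. That is well within reach. Flavin released from damaged AAQO1 might alter the rate slightly, but is not needed for cleavage.

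I would therefore expect the complete mixture to show oxidized cello-oligosaccharides, chiefly the C1-oxidized series alongside native oligomers, even with completely inactive AAQO1. The pattern should resemble your ascorbate control, although the intensities may differ, while the buffer blank stays nearly flat. Your present controls would thus make a dead enzyme look like a working partner.

Add a control containing LPMO, cellulose and 2.5 mM dihydroxybenzyl alcohol without AAQO1, which should roughly match the complete mixture if the enzyme is dead. Check the stored AAQO1 separately by following anisaldehyde formation from anisyl alcohol with a suitable electron acceptor, and credit it only with cleavage above the matched substrate control.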